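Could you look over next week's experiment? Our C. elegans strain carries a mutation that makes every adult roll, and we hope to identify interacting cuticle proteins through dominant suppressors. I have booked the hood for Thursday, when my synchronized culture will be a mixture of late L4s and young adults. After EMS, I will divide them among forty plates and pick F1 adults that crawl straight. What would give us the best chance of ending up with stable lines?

Reschedule the culture so that Thursday's worms are L2s, normally 16–24 hours after feeding starved hatchlings at 20°C. EMS damage takes an unpredictable number of divisions to become a permanent mutation. With older parents, a straight-crawling F1 may be a mosaic whose offspring all roll. Earlier exposure lets the change settle in the parental germline, and it produces far fewer duplicate siblings than the small germ cell number suggests. The case against adults is firmer than that against L4s, so verify transmission in the F2, keeping one confirmed line per plate.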